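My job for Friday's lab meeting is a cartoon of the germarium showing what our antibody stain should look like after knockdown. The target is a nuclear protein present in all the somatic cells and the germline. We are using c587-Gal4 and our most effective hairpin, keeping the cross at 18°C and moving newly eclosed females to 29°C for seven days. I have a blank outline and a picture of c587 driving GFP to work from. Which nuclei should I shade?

Tracing the GFP would probably get the cap cells wrong. I will draw them faint to empty, even with our cool rearing. A trickle of Gal4 may silence a gene without producing visible green, and these cells descend from larval precursors in which c587 is active.

Escort nuclei will be nearly blank and early follicle nuclei pale. Germ cells stay fully shaded. I will shade the terminal filament too, with the label "presumed, not verified."

No percentage goes on the cap cells. The evidence is only qualitative, from a small number of targets, and a long-lived protein could hang on.

Beside the cartoon I will list the test. We stain before the shift and on day seven, with independent hairpins, using PZ1444 plus location and shape to find cap cells. After subtracting background, we divide knockdown by control intensity for each cell type, checking staining consistency against germ cells.

The caption will say that any stem cell loss could come from cap cells, escort cells or both.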